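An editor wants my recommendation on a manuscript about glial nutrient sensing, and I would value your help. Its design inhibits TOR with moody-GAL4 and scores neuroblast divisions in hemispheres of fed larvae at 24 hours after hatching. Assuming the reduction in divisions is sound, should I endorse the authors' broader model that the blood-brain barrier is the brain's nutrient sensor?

Not yet. In those brains, the driver labels almost half of neuropil glia in addition to most of the barrier-forming subperineurial glia. Request nuclear reporter and Repo counts from about ten hemispheres under assay conditions, with subtypes assigned blind to the reporter.

If their stock labels only subperineurial glia, accept that attribution. If neuropil labeling is substantial, the inhibitor most likely reaches those cells too. In that case, require the model to name both populations, unless the phenotype survives a repeat with a verified driver or GAL80 that spares neuropil glia.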